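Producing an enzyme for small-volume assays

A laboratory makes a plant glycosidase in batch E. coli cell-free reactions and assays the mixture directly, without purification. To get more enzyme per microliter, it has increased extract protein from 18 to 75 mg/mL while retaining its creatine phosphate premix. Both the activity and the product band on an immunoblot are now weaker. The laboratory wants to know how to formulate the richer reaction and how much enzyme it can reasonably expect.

The nucleoside triphosphate (NTP) concentration must be chosen for the amount of extract present. Concentrated extract has a higher optimum, and with an ordinary premix it can make far less protein than dilute extract. Adjusting magnesium alone is unlikely to help at this loading, whereas doubling or tripling the NTPs can recover much of the loss.

1. Assay the extract's protein content and express each reaction in final mg/mL, excluding RNA.
2. Prepare an NTP-free premix and a separate NTP stock. A 1× dose gives 1 mM ATP, 1 mM GTP, 0.67 mM CTP and 0.67 mM UTP.
3. Use 80 mM creatine phosphate and 0.4 mg/mL creatine kinase. For the concentrated reaction, 2× NTP with about 14 mM added magnesium is a reasonable first setting.
4. Cross 1×, 2× and 3× NTP with 18 and 75 mg/mL extract. This is the decisive step. Doses that benefit concentrated extract inhibit dilute extract, so each needs its own optimum.
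5. Continue toward 6× if output has not leveled off. Repeat the grid after any change of energy source.
6. Refine magnesium at the best dose, including carryover from the extract. Every additional 1× contributes about 3.3 mM of magnesium-binding nucleotide.
7. Measure product against no-template blanks containing the same amount of extract. If a superfolder GFP control is included, quantify its fluorescent band from unboiled SDS-PAGE samples against purified standards on the same gel, because concentrated extract autofluoresces.
8. Repeat on separate days, checking that the preferred dose is higher at 75 mg/mL.

The realistic outcome is a yield approaching that of the original reaction. Four times the extract should not be expected to give four times the enzyme. The supporting evidence comes from one extract preparation method and one reporter under a native bacterial promoter, so these amounts are only starting points for a glycosidase, particularly with T7 transcription.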